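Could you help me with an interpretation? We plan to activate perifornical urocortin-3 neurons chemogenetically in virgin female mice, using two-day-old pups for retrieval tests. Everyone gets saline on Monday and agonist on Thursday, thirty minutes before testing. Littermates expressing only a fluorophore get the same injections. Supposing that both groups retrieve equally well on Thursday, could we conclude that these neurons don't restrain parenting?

Most people would ask about off-target drug effects, but your injected littermates cover those.

I would look at what the comparison day leaves behind. A drug washes out, but experience stays, so an untreated trial that exercises a learnable behaviour can make that behaviour harder to disrupt afterwards.

Your saline test is each female's introduction to pups. By Thursday she may be a carer whom the agonist cannot deter, so equal retrieval would show only that you detected no suppression after that introduction. It would leave the neurons' influence in naive females open.

With optogenetic activation of these cells, a single stimulation-free meeting can establish parenting that later stimulation fails to override, probably through learning. The evidence is slim, and its extension to chemogenetics is only my suspicion. The optogenetic remedy is to keep females pup-naive and run ON, OFF, ON alongside identically treated controls, with the deficit appearing chiefly in the last session.

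Your version would be agonist, saline, agonist, with five-minute tests and no other pup contact. Keep the gaps equal and long enough for the drug to clear. Pilot this against a saline-first order, with fluorophore controls in each. If the first meeting matters, suppression should be clearer in females that started on agonist. Judge it by how the groups diverge across sessions, and carry on to the second agonist test even if the first looks ordinary.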